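It is easy to mistake an unchanged cell-cycle profile for evidence that a drug leaves division alone. Blocking the protein-extracting enzyme p97 appears to delay every phase at once, so each retains its usual share of cells while progress almost stops. A snapshot records occupancy, and the same occupancy can result from very different rates of filling and emptying.

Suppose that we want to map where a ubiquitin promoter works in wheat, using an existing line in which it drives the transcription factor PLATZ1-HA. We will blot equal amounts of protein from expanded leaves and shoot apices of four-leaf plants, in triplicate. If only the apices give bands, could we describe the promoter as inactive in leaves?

This comparison treats occupancy as a measure of filling, which is safe only if the compartments empty alike. Each organ corresponds to a cell-cycle phase, filled by synthesis and emptied by proteolysis. In the stalled cells, matched changes hide a difference. Here, unequal removal could create one, and we would wrongly blame the promoter.

PLATZ1-HA can be abundantly transcribed in leaves without detectable protein, apparently because proteasomes degrade it. It accumulates where the native gene is most active, so use apices with their nodes, or early elongating stems, to verify the protein, and judge the promoter by transgene RNA. Then test the leaf blank in living protoplasts from the same line. Compare 50 µM MG132 with DMSO at zero, two and four hours. If proteasomal removal is responsible, the inhibitor should uncover a band.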